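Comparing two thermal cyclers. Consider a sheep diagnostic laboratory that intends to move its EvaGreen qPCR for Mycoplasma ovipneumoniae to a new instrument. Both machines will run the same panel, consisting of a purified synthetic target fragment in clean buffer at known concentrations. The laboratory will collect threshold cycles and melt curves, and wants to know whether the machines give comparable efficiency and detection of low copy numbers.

The first consideration is what enters the well along with the target. Column extracts of sheep swabs can inhibit this kind of assay, sometimes enough to conceal most infections in undiluted nasal samples. The inhibitor is unidentified, with background DNA, swab material and extraction reagents all possible. Such specimens warrant paired undiluted and 1:10 wells.

This panel is purified target in clean buffer. It contains none of those materials, so an ordinary standard curve comparison is appropriate.

Load 2 µl of each standard, as supplied, into replicate 20 µl reactions on both instruments. Use the same reagent batch and include no-template controls. Confirm the melt peaks, then plot threshold cycle against log10 copy number. Calculate efficiency as 10^(−1/slope) − 1; a slope near −3.3 corresponds to about 100%. Compare replicate scatter and the fraction of wells that amplify at the lowest concentrations.

The outcome describes the instruments, and does not establish performance on swab extracts. Run each standard at its stated concentration, and accept the new cycler if it meets the laboratory's preset tolerances.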